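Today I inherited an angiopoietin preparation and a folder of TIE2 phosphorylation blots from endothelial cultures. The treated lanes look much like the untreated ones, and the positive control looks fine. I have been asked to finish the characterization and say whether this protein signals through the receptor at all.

I can't call this inactive from lysates, because a weak ligand might activate a little TIE2 at junctions and vanish in the average. I'll stimulate confluent cells for an hour, alongside vehicle, angiopoietin-1 and angiopoietin-2, then fix and stain phospho-TIE2 (Tyr992) and total TIE2. With the phospho channel hidden, I'll outline several hundred random contacts per condition. The number I need is phospho over total within those outlines, after background subtraction. If it reproducibly beats vehicle across at least three independent experiments, I have a weak junctional agonist despite those blots.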